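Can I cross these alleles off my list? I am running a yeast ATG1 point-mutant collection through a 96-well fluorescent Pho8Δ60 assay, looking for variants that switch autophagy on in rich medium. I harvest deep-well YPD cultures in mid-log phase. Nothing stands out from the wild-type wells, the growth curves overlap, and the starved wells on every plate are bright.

Keep them for now. Your reader measures the stock of activated phosphatase, and fast-growing cells keep sharing that stock with their daughters. A truly active allele can end up within the scatter of the background. Overlapping curves just mean that every allele suffers the same dilution, which your bright, nondividing wells avoid.

Rerun with paired plates and at least three independent cultures per allele. Start at OD600 0.3. For each 900 µL of culture, add 100 µL of freshly dissolved 2 M hydroxyurea to halt division, or plain medium on the companion plate, which you should keep in log phase. Read protein-corrected activity at the start and four and eight hours later, pooling wells if material is short. Hits should gain signal while treated wild type stays put. Rising wild-type wells point to drug stress.

The evidence behind this is limited to one overactive form of Atg13, so pilot it in flasks, track OD, and blot phospho-Sch9 to verify that TORC1 stays on. Alleles that remain negative after arrest are safer to drop.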